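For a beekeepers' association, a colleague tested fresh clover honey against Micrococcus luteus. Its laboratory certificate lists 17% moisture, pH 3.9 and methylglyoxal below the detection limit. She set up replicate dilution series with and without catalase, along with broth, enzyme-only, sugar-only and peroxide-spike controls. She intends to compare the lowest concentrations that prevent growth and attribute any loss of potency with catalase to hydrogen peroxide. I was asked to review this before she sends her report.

Her interpretation is sound. Catalase rescue becomes ambiguous when a honey carries appreciable methylglyoxal, as manuka does, because the enzyme can lessen inhibition by that compound as well. Such samples need artificial honey with matching methylglyoxal, tested with and without catalase. Here the certificate shows none detectable, so a matched preparation would simply repeat her sugar control.

She can go ahead with the ordinary comparison. First she should confirm that catalase cleared the peroxide spike and that the enzyme alone left growth unchanged. Then she should read the minimum inhibitory concentration in each series at the same incubation time and divide the value with catalase by the value without it. A reproducible rise shows that peroxide contributes, and the ratio expresses how much potency depends on it. If even the strongest dilution permits growth with catalase, she should give that value as greater than the highest concentration tested.

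This endpoint suits honeys of this kind, which may give all-or-nothing growth with little delay. Any inhibition that survives catalase and exceeds the sugar control can be reported as non-peroxide activity.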